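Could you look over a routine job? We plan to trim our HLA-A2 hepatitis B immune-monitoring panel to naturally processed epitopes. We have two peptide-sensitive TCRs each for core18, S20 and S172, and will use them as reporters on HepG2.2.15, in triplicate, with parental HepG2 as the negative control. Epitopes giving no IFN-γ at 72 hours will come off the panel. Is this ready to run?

You are asking one cell line to speak for every cell that makes the protein. Such a test is lopsided. A positive shows that something can happen, whereas a negative may mean only that it happens too little in that cell for your detector to register.

Your detectors are the TCRs, and those against S172 can stay silent on HepG2.2.15 even while core18 and S20 give strong responses. Yet an S172 TCR that misses this line can kill infected HLA-A2-expressing HepaRG. You could therefore stop monitoring a real epitope, and write off working reporters too. Scarce envelope combined with modest avidity may be responsible, and cell background may contribute, though few receptors have been examined.

Before running it, widen the targets so that they differ in both antigen level and origin. Include high-envelope HepG2-SML, and HeLa stably expressing HLA-A2 and transiently transfected with full-length, epitope-matched S. Keep parental HepG2, and add the same HeLa without S. Titrate TCR-positive effectors from 1:1 to 1:50, and measure viability too, because killing can come with little IFN-γ.

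An antigen-specific response on any target shows that the epitope can be processed, although it doesn't prove presentation in patients. Remove neither an epitope nor its TCRs on a blank from HepG2.2.15 alone.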